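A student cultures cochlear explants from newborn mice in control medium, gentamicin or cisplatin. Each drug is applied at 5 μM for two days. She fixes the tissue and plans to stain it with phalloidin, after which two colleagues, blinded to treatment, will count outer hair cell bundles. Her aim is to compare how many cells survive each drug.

**Question 1. If the two counters agree, will the comparison be sound?**

Not necessarily. Both assume that every bundle belongs to a cell. Cisplatin can decapitate a hair cell, leaving its bundle and even its cuticular plate without a body. Both counters would score that remnant as a survivor. Under these conditions, expect this in very roughly 7% of cells with cisplatin and 2% with gentamicin. Bundles are thus an acceptable approximation for gentamicin alone, but they make cisplatin look less toxic than it is.

**Question 2. How should she collect the counts?**

She should label all groups with both phalloidin and an antibody to myosin VIIa, which reveals the bodies. Next, she should select matched segments, such as 220 μm located 20% of the way from each end. The regions must stay separate, because gentamicin can spare a mid-apical area that cisplatin injures.

She should image through the full depth of the cells and examine single planes, as a projection can lend a bundle its neighbor's body. She needs three tallies: bundles with bodies, bundles alone and bodies alone. Only the first represents intact survivors. Bodies alone are reported separately because they may be injured but alive.

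**Question 3. How does she calculate survival and the size of the error?**

Percent intact survival is 100 × mean treated intact count / mean control intact count. For each group, she also finds d, the fraction of bundles without a body. Then:

Intact survival = bundle-based survival × (1 − treated d) / (1 − control d).

If treated d were 0.08 and control d were zero, an apparent 50% would become 46%, enough to matter in a close comparison. She must use her own d, since the typical rates rest on thin evidence. Even an intact cell is not guaranteed to function or keep living.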